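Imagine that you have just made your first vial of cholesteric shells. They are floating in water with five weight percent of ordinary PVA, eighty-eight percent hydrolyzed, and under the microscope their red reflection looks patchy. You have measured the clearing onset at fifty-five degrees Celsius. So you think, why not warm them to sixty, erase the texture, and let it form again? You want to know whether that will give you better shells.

On the way up, you would feel quite pleased. The texture shifts a degree or two before clearing, and the shells turn isotropic in one piece. Then you cool, order comes back, and within seconds they can be gone. Why? Perhaps the polymer's acetate groups sink into the isotropic liquid and get pushed out again, leaving bare patches. That idea is untested.

What you should remember is to pick your PVA from the temperatures the shells will experience. If they must clear, make them with at least ninety-eight percent hydrolyzed PVA, five weight percent on each side, dissolved at ninety to ninety-five degrees. You keep the shells, and you lose most or all of that early texture shift, which is a change in anchoring. We know this only qualitatively, from one mixture family, so count a few shells before and after a cycle.

Would the survivors look better? No, their helices would point every which way and recover very slowly. For an even red, keep your ordinary PVA, anneal well below fifty-five, and never clear them.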